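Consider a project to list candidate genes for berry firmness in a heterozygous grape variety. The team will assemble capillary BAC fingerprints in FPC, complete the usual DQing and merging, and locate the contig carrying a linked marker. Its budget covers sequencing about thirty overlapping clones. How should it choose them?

Anchor the contig before choosing clones, or some candidates may come from another chromosome. Grapevine chimeras can predate end-merging and outlast both DQing and rebuilding at 1e-60, so merge audits and stricter builds cannot certify it. Many are rich in questionable (Q) clones, but findings differ between laboratories. Prioritize by Q fraction only if your contigs with 20% or more prove chimeric more often than low-Q contigs of similar size and anchor count. Place markers or paired end sequences along the contig, split it if two chromosomes each anchor at least two clones, and tile the piece mapping to the firmness locus.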